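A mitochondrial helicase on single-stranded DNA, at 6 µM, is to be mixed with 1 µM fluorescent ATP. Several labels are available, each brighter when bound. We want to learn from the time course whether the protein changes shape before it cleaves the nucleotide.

Signal above free nucleotide equals bound fraction, f, times enhancement, ΔF. Rapid triphosphate binding gives fTΔFT, and the diphosphate endpoint gives fDΔFD. The slow amplitude is therefore fDΔFD − fTΔFT, where fD ≈ [E]/([E] + Kd).

Suppose fT is 1 and the shape change raises enhancement by a third. A product Kd of just 2 µM makes fD three-quarters, cancelling the rise. Hence, measure each label's diphosphate Kd and choose one far below [E].

A change that limits cleavage shares its rate, so establish order by checking that the phase persists with similarly labeled, negligibly hydrolyzed ATPγS.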